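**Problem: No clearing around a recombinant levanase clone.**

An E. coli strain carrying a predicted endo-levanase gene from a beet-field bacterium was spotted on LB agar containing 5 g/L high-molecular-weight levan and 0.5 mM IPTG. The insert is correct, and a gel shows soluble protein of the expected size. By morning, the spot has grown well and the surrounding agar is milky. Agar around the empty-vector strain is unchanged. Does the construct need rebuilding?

**Action:** Keep the construct and score it as a candidate positive. Partial levan digestion can increase turbidity, so even a highly active clone may give no clearing.

To confirm, melt plugs from the milky zone, its edge, remote agar and the control at 100°C. Separate 0.5 µL of each by thin-layer chromatography alongside levan, fructose and short fructo-oligosaccharides. Intact levan stays at the origin, while a ladder confined to the zone and edge supports endo-cleavage. Do not skip this check, because the cloudy response is not established for all enzymes or levans.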